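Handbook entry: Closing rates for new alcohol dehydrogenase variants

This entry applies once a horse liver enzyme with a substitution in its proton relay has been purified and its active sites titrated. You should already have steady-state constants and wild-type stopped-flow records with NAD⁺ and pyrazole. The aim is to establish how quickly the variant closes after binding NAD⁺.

Taking the plateau rate with pyrazole as closure is customary, but relay substitutions can slow the first-order deprotonation after pyrazole binds. No concentration overcomes that.

1. Also trap with trifluoroethanol and caprate, because their chemistry differs.
2. Record tryptophan quenching, which senses closure, varying NAD⁺ and trap for variant and wild type.
3. Globally fit the fastest trap's curves to binding, closure and trapping, because even its plateau need not equal closure.
4. Require similar closure constants across traps, because closure is assumed to come first. Report them as model-dependent.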